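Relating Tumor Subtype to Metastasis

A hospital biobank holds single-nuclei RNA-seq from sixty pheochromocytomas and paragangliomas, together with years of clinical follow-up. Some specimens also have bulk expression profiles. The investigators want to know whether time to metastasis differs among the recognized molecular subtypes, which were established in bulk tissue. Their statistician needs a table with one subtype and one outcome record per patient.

The outcome analysis inherits every error in the subtype column, so that column should be derived from neoplastic nuclei. Pooling all nuclei appears to mimic bulk tissue, but sampling, recovery and RNA content make the mixtures differ. Abundant normal cells can then shift patients between subtypes, blurring or distorting an association with metastasis.

Select neoplastic nuclei by marker expression and inferred copy-number changes, leaving out sustentacular and other normal cells. Sum their raw counts by tumor. After quantile normalization to the log-scale reference and a platform correction that preserves genotype effects, center the reference's clustering genes and project into its fixed embedding. Neighboring samples supply the label. Resample tumors with few neoplastic nuclei, and leave them unassigned if the label wavers.

Repeat the assignment with all nuclei, recording neoplastic fractions and examining discordant cases. Because findings differ among laboratories, verify against the matched bulk specimens that the neoplastic default holds, particularly for any subtype defined largely by its microenvironment. Settle the labels before looking at outcomes, and only then compare time to metastasis.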